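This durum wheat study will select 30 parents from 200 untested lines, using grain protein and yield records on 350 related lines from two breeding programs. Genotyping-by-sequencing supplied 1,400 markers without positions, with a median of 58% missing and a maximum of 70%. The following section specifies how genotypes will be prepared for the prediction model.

Use random forest imputation by default, and overrule it only on trait prediction. Fill all 550 lines together from markers alone, retaining continuous dosages. Run ten repeats of fivefold GBLUP validation, reusing every partition for a mean-filled control. Select the better predictor separately for protein and yield, confirming within each program, since some traits may not benefit.

Set no minimum for genotype recovery R². Data this incomplete can push it almost to zero while offering the greatest room to improve on means, which make sparsely called lines all look average.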